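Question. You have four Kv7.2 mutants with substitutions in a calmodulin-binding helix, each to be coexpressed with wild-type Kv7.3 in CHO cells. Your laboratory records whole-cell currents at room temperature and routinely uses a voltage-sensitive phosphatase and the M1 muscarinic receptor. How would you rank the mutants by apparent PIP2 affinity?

Model answer. Both routine tools ask how readily current falls when PIP2 is removed. Tests built on one assumption fail together when it fails. In phage sequencing, read edges and coverage can agree on a false genome end because both come from one library.

Here the assumption is that channels keep pace with membrane PIP2. Some helix mutants resist both treatments yet apparently need more lipid, possibly because they exchange it slowly. Depletion would rank them backwards.

I would therefore measure absolute current density at +40 mV with and without the PIP2-synthesizing kinase PIP5K, holding channel DNA and subunit ratios constant. Given normal surface expression, low basal current that PIP5K restores to wild-type levels indicates lower apparent affinity. I would rank by fold increase, largest meaning weakest, and report decay and recovery separately as kinetics.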